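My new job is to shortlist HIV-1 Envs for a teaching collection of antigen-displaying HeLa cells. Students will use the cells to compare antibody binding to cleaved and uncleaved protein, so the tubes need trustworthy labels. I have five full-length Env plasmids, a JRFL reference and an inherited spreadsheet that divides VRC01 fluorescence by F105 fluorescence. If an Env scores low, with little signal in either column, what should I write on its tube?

I cannot write "uncleaved" on that evidence. With both signals near background, the spreadsheet is mostly dividing noise by noise. JRCSF shows how this goes wrong: on transfected 293T cells it is well expressed and behaves as efficiently cleaved, while barely staining with VRC01 or b12. Both antibodies neutralize its pseudovirus, so looking up neutralization data would not protect me either.

I need a separate measure of how much Env is there. For each isolate, I will pick 2G12 or PGT121 according to which epitope it carries, since both lie outside the CD4 binding site. The spreadsheet gets two new columns, one for PGT151 relative to that marker and one for F105 relative to it. Strong binding in the first and weak binding in the second would be indirect evidence of cleavage.

It isn't established how well these readouts transfer to HeLa cells or my other isolates, so JRFL goes into every run for comparison.

The dim Env stays on my shortlist, and I will label it from the two new columns.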